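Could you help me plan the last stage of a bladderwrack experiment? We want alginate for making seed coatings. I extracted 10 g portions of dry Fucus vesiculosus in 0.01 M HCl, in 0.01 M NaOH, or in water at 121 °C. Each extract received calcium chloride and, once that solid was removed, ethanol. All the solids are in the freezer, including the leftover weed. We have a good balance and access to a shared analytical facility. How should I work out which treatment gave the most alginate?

Book time at the facility for sugar analysis, because the balance alone could rank your treatments wrongly. Your two dilute reagents tend to extract fucoidan and little alginate. Their calcium pellets may be mostly other substances, with fucose exceeding mannuronic acid, so weight could exaggerate yield severalfold or even beyond tenfold. The hot-water pellet may have quite a different purity, which means the errors will not cancel.

1. Wash, dry and weigh both precipitates from every treatment, and dry and weigh each residue. Note whether the 10 g was raw or pretreated. Include the ethanol solids throughout, as alginate that escapes calcium can make up a substantial part of them.

2. Hydrolyse subsamples of these and of unextracted bladderwrack. Use 72% sulfuric acid for one hour at 30 °C, then 4% for one hour at 121 °C. Include an alginate of known composition to estimate uronic acid recovery.

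3. Request anion-exchange chromatography for mannuronic acid and guluronic acid (alginate), fucose (fucoidan) and glucose (laminarin, plus cellulose in the weed). Request ash as well. Even a fucose-free pellet can be impure.

4. Correct the two uronic acid mass fractions for recovery and call them M and G. Calculate percentage yield as 100 × precipitate mass in grams × 0.907 × (M + G) ÷ 10. The 0.907 removes the water added during hydrolysis. Rank your treatments on these values, showing calcium and ethanol solids separately and naming each for its sugars.

5. Work out how much of each sugar left the weed: 10 g × its starting fraction, minus residue mass × its residue fraction. If the paired precipitates contain more than that, find the error before choosing a treatment.

The error sizes I mentioned come from sparse evidence and may differ in Fucus. Comparing your pellet weights with step 4 will tell you. If the facility cannot help, report "CaCl₂-precipitated solids, alginate content undetermined", and do not convert those weights to alginic acid equivalents.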